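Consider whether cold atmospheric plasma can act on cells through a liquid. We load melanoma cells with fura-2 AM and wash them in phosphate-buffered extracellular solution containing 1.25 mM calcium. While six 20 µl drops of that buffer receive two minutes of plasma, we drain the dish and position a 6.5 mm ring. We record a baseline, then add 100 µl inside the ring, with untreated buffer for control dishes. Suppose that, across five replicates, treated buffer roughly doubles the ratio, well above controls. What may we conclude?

Adding liquid to drained cells can itself raise calcium through shear or rewetting. Your control dishes undergo the same draining, ring placement and addition, though, so this would need to be consistently stronger in the treated dishes across five replicates. That is unlikely.

If the conclusion turned out wrong despite clean controls, I would look at what happens to the drops during those two minutes, since untreated buffer never experiences it. Small drops under a plasma can evaporate, concentrating salts and calcium. But you start with 120 µl and deliver 100 µl, so recovering that volume limits the concentration increase to about 20%. Calcium would reach at most 1.5 mM, and that degree of hypertonicity is unlikely to double the ratio on its own. Drops exposed to gas flow without a discharge would measure this contribution.

Plasma products might also affect the dye directly. However, fura-2 is inside the cells, the ratio cancels simple dye loss, and mimicking a doubling would take a large, wavelength-selective change. A real calcium rise is much more likely.

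You may conclude that plasma-treated buffer raises cytosolic calcium in these melanoma cells, so plasma can act through a liquid without directly contacting them. The mediator must survive the transfer, which fits longer-lived chemistry such as hydrogen peroxide, nitrite or accompanying acidification. The experiment does not identify that mediator or distinguish calcium influx from store release, and a doubled ratio does not mean a doubled calcium concentration.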